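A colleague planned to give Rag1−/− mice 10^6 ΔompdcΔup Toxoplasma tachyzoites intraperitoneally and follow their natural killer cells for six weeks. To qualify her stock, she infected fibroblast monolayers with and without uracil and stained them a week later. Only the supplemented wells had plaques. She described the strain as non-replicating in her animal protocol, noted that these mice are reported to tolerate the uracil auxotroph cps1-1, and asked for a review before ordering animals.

Comparing plaques with and without uracil is the usual check, and it detects revertants, but it skips the trace concentrations a parasite may meet in a mouse. A few slow doublings also leave no visible plaque. The cps1-1 record cannot fill this gap, because that strain needs roughly 30 µM uracil to start growing, while ΔompdcΔup needs only about 1 µM.

She should first compare the two strains directly. She should filter freshly released tachyzoites, wash them twice to remove uracil, infect fibroblasts at a multiplicity of 0.1 for one hour without uracil, and rinse. Duplicate cultures then receive zero uracil or twofold steps from 0.25 to 512 µM. At 32 hours, she should count parasites in 50 random vacuoles per culture, completing three independent experiments. Plotting the means against concentration shows where growth first exceeds the zero control and where it plateaus, with the range extended if needed.

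There is no validated safe cutoff, but onset at low micromolar levels, or far below cps1-1, means she should assume replication in mice. At her dose, she should expect roughly tenfold expansion and death within two to three weeks. Her six-week design calls for the more stringent strain.

She should then pilot the actual dose and genotype for at least four weeks, with wild-type controls and humane endpoints. Counts of free parasites and infected cells must run through day 12, since early samples miss the rise. Reculturing recovered parasites with and without uracil separates reversion from rescue. She should also measure serum IFN-γ, IL-12 and IL-10, because some immunodeficient mice die at low burdens, apparently from inflammation. If she keeps ΔompdcΔup, sampling should finish by about day 12.

These expectations rest on limited evidence at high doses in C57BL/6-background mice. Host uracil is the likely cause, but that remains unproven.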